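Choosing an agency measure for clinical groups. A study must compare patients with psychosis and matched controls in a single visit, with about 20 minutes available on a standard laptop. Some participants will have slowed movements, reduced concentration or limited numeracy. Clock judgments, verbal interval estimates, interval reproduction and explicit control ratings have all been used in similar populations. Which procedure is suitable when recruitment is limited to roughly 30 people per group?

Interval reproduction is the best fit, as it needs neither numbers nor clock tracking. Compare a keypress followed by a tone with two externally generated sounds, using 250, 500 and 750 ms gaps, ten practice trials and about 45 trials per condition in counterbalanced blocks. Participants hold a key to reproduce each gap, and subtracting conditions removes much of the motor slowing.

Add three minutes of control ratings on a slider with varied tone delays, since binding also reflects causality and attention. Make ratings primary if experienced control is the real question. Clocks are preferable only for separating action and tone shifts, and verbal estimates when movement is the main limitation.

Thirty per group detects only large differences (d around 0.75), so specify one primary contrast, and record medication and symptoms.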